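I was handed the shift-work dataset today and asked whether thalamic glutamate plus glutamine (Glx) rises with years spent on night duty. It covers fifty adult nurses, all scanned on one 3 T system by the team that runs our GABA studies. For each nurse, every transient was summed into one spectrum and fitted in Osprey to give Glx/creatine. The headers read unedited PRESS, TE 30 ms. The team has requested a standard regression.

A hasty report would dismiss these values because the spectra were summed. That worry belongs to HERMES at TE 80 ms, where adult sum Glx tends to have greater relative spread than GABA difference Glx and can follow linewidth. Neither reliably matches short-TE PRESS rankings, however rescaled. Evidence across labs is mixed, so with such data I would check against paired PRESS.

But my files already are short-TE PRESS, and adding their transients is ordinary averaging. I will inspect the fits, regress Glx/creatine on night-duty years, age and linewidth, and report the slope with its confidence interval.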